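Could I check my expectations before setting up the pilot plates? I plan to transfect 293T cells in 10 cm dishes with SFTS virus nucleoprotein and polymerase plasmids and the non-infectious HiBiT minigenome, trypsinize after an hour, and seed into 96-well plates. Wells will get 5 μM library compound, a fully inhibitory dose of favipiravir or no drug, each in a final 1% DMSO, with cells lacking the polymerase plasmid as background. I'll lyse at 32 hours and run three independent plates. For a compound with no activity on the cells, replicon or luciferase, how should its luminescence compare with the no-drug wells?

The cells come from a bulk transfection, so wells on a plate should start with similar replicon activity. I do wonder about 32 hours in 1% DMSO, which can slow growth or shift reporter output somewhat. To masquerade as inhibition, though, it would have to differ between compound and control wells, and your no-drug wells get the same 1% for the same time. Any solvent effect therefore cancels in the comparison. After subtracting the no-polymerase background and normalising within each plate, favipiravir should sit near zero. An inactive compound should match the no-drug wells, giving about 100% activity, or 0% inhibition, with ordinary well-to-well scatter.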